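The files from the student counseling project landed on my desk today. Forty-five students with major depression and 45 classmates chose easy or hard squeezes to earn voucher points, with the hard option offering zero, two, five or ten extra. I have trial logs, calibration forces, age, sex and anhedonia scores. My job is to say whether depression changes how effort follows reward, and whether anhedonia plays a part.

Before averaging, I need to know how many students never chose easy. A group's mean is p + (1 − p)f, where p is its always-hard share and f is everyone else's rate. Supposing f is 0.2, shares of 0.3 and 0.1 give 0.44 and 0.28. Patients would seem more eager for poor rewards, and the same lift could bury a deficit at ten points. I cannot trust bell-shaped random effects to capture that subgroup. Nor can I assume the imbalance exists here, since published results are inconsistent.

So I will draw individual curves, count always-hard and always-easy students separately in each group, and use Fisher's exact test. I am declaring the full sample primary now. My logistic model gets group, reward, their interaction, age, sex, and random participant intercepts and slopes. I will repeat it without the flagged students and tabulate both fits' contrasts and intervals, per reward and for ten minus zero.

That exclusion depends on the outcome, so any disagreement becomes two results, one about prevalence and one about flexible choosers. Finally, I will check anhedonia associations in both samples and see whether flagged students differ in symptoms or force, allowing for diagnosis.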